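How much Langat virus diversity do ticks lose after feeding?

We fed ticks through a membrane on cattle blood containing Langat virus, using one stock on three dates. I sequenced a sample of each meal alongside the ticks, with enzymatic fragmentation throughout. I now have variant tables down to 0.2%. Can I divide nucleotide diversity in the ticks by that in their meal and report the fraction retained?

Your input calls come from RNA that sat in blood, where guanine may oxidize and then be read as U. This can inflate diversity severalfold in some batches, even with enzymatic fragmentation.

Before dividing, compare all twelve substitution types across meals and ticks at matched depth, keeping G>U separate from C>A. For each X>Y, divide Y bases at consensus X sites by total depth there. If scattered, rare G>U calls are enriched only in meals, use an unaffected meal or sequence the stock. Evidence is limited to mosquito work, so let your spectra decide.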